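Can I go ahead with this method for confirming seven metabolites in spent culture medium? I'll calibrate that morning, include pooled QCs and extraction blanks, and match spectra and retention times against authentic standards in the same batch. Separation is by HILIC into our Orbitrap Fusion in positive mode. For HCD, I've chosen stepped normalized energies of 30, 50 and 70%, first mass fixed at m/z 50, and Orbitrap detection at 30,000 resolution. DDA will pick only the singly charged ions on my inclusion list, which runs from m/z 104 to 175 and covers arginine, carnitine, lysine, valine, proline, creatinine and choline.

All seven targets are polar and ionize readily in positive mode, so HILIC with selection of singly charged precursors suits them. Choline appears as its permanent cation at m/z 104.107 and protonated arginine at 175.119, with the others between. Restricting DDA to the inclusion list keeps unrelated medium components from consuming the duty cycle, and seven targets at 30,000 resolution leave ample time for sampling ordinary chromatographic peaks.

The main question for such small precursors is whether useful fragments fall above the first mass. Arginine gives ions at m/z 60, 70 and 116, carnitine at 60, 85 and 103, and lysine at 84 and 130. Valine gives 72 and 55, proline gives 70, and choline gives 60 and 58. Creatinine's strong fragment at 44 will be missed, but its fragment at 86 and surviving precursor at 114 remain in range. The proline and creatinine spectra will be sparse, which would weaken a library-only assignment, but here they are supported by accurate mass and retention against standards acquired under identical conditions.

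Collision energy could be too low for a stable small ion or too high for a fragile one. Stepping through 30, 50 and 70% combines gentle and hard fragmentation in one spectrum, so optimizing each compound would add little to an identity check.

Interference is also manageable. Glutamine, often abundant in medium, shares lysine's nominal mass, but they differ by about 0.036, as do their corresponding fragments at 84 and 130, and this is easily resolved. Betaine is a true isomer of valine, yet it yields 58 and 59 rather than 72 and 55, and retention provides a further distinction. Salts in the medium may shift HILIC retention somewhat, but the pooled QCs will expose shifts or drift, while the extraction blanks reveal contamination from handling. Calibration that morning supports the required mass accuracy.

The method already supplies the evidence needed to confirm these seven identities, and it can go ahead unchanged.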